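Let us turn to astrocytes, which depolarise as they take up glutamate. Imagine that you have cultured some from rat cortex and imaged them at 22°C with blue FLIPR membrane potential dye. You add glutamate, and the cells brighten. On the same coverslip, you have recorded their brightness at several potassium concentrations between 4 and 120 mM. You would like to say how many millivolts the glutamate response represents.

Before you believe any millivolt figure, find the dye's apparent charge, z, and hold it up against −0.7.

Here is how. Take each background-corrected plateau, F, and divide it by the baseline, F0. Fit ln(F/F0) versus ln(K/4), allowing an intercept. Use only potassium above 10 mM, since cells stray from Nernst behaviour near rest. Reverse the slope's sign and you have z. Multiply the glutamate response's ln(F/F0) by 25.4/|z| and you have millivolts.

Why not use the fuller Goldman-Hodgkin-Katz equation? Unless you measured the permeabilities, you may flatten the voltage range and make the dye look too sensitive. A charge magnitude of one or more warns that your responses are coming out too small.

Nernst has its own condition: potassium must govern the potential. Then you can get within about a tenth of the voltage-clamp answer. But even HEK cells can fail that condition, and the accuracy has had little testing across cell types. A magnitude well below 0.6 may mean that your cells depolarised less than calculated, exaggerating responses twofold or more. In that case, check with an electrode before quoting anything.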